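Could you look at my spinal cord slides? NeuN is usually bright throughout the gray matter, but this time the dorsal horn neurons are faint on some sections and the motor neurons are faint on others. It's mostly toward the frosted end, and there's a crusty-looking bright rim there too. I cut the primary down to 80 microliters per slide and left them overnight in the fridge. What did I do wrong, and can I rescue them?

Most likely the slides partly dried overnight. Eighty microliters barely covers a slide, fridge air is dry, and a slight tilt drains liquid from one end. Antibody dries into a bright crust at the retreating edge, while whichever region is exposed stains weakly, explaining why different neurons are affected. If the faint patches lie beyond the rim regardless of anatomy, that largely confirms it.

A partial rescue is worth trying on one slide first:

1. Soak off the coverslip in PBS, assuming aqueous mountant, without prying it.
2. Wash three times for 15 minutes in PBS with 0.1% Triton, then block for an hour.
3. Reapply NeuN at your usual dilution, using 250 to 300 microliters overnight at 4°C in a sealed box with wet paper towels.
4. Wash, repeat the secondary and remount.

The faint areas may recover, but the rim often stays. Restained sections can serve for locating neurons, but use spare sections for intensity measurements, and for counts if staining remains patchy.

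Next time, use the larger volume inside a hydrophobic pen border, and check that the humid box sits level. To save antibody, 80 to 100 microliters can work under a piece of Parafilm in that same box, since the film spreads the liquid and slows evaporation.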